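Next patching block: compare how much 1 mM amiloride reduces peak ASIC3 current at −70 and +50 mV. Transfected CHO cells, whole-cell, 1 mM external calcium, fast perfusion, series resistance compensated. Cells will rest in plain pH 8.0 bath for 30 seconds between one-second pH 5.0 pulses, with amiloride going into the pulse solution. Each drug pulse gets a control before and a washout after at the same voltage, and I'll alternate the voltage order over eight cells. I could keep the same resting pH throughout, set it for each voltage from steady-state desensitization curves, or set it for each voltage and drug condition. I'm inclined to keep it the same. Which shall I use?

Adjusting the resting pH would be useful if channel availability before the pulse differed between conditions in a way that distorted fractional inhibition. ASIC3 undergoes steady-state desensitization steeply, with a midpoint around pH 7.0 to 7.2. At pH 8.0, the proton concentration is roughly six to ten times lower, well onto the plateau. Voltage would have to move that curve a long way to matter, and 1 mM calcium is not low enough to erase the margin.

Even a small difference in availability would largely cancel, since each drug response is divided by controls at the same voltage. That normalization also removes the difference in driving force.

Could amiloride shift the resting curve? It can affect ASIC3 gating as well as block the pore, which would matter if cells sat in it near neutral pH. Here they rest in plain bath and meet the drug only with the acid, so control and drug pulses begin from the same state. A drug-specific resting pH would introduce a difference where there is currently none.

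Does co-application leave time for block before the peak? At 1 mM, pore block should be fast relative to solution exchange, and pH 5.0 gives near-maximal activation, limiting the effect of shifts in proton sensitivity. The result is peak inhibition during co-application, and changing the resting pH would not improve its timing.

Thirty seconds at pH 8.0 is ample for ASIC3 recovery and should clear the drug, with the washout pulse revealing any carryover or rundown. Alternating the order keeps drift from masquerading as voltage dependence, and compensation limits voltage error on the large inward currents. Currents at +50 mV may be small because the sodium reversal potential is nearby, but no other resting pH would appreciably enlarge them when availability is already near maximal.

Keep the resting pH at 8.0 for both voltages and all drug conditions.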